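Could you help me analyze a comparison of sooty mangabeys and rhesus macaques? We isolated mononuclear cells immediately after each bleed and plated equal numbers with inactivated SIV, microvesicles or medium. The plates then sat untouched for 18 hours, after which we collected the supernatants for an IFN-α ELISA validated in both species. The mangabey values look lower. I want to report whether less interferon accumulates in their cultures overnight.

You can compare those concentrations in the ordinary way. The brief mangabey response gets missed when the readout is intracellular staining and brefeldin A is added after the early burst has been secreted. You sampled medium that stayed on the cells from the start, so early interferon contributes to your measurement. Your cells were also processed promptly.

1. Fit the standard curve, rerun samples above its range at a greater dilution, and correct for dilution.
2. Check that the medium and microvesicle controls are low.
3. Average replicate wells so that each animal contributes one value, and plot every animal.
4. If all stimulated values are quantifiable, compare log concentrations with Welch's t-test. Back-transform the difference and its 95% confidence interval to give a ratio of geometric means.

If the interval for mangabeys relative to macaques lies below one, report that less IFN-α accumulated in mangabey cultures over 18 hours. That endpoint does not distinguish fewer producing cells from shorter production, but it answers your question, and there is no need to redesign the experiment.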